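In negative-mode native nanoelectrospray mass spectrometry, D₂O in the sample suppresses many peptide and protein signals while leaving RNA readily detectable. In unbuffered water with 10–15 µm emitters, 25% D₂O is enough to cut a small basic protein's signal-to-noise roughly tenfold, and 90% erases the signal. A peptide/RNA mixture that shows strong peptide peaks in H₂O looks like RNA alone in 90% D₂O. If you treat heavy water as merely a mass shift, for example when reusing an NMR sample, you can therefore mistake an abundant component for an absent one. Positive charge alone does not explain the missing peaks, because the same basic molecules give clear negative ions from H₂O.

Sodium adducts increase with D₂O, even in desalted samples, and likely weaken the signal by spreading it across many peaks, although poorer spraying or desolvation could be responsible instead. The following steps apply either way.

1. Before interpreting a missing peak, compare negative-mode spectra of matched aliquots in H₂O and your working D₂O fraction, keeping buffer, concentration, emitter size and settings identical. Partial deuteration broadens the isotope envelope, which can by itself roughly halve a small protein's signal-to-noise at 25% D₂O. A loss well beyond what broadening explains means the solvent is biasing your measurement.

2. If you need protein signals from D₂O in negative mode, use fine emitters. Openings of about 1 µm give resolved peaks in nearly 90% D₂O, although some extra adducts remain. Ammonium acetate also reduces sodium adducts. In-source activation partly restores detection, with 100 V an instrument-dependent setting that works in 50% D₂O, but it can disrupt noncovalent complexes. These remedies work on an isolated protein, and their benefit for peptides, mixtures and complexes isn't established.

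3. If peptide signals are masking RNA that you want to see, exploit the suppression by using negative mode and about 90% D₂O. Wide emitters without ammonium salt are workable conditions. The resulting spectrum does not represent the mixture's composition.

Suppression extends to moderately acidic protein, whereas hairpin RNA, the neutral polysaccharide dextran and the extremely acidic protein ANP32A are largely spared. Whether those exceptions hold across their whole classes isn't established, nor is the size of the effect across buffers and instruments. In positive mode, a small basic protein gains no extra sodium adducts and, at 25% D₂O, loses only about as much signal as isotope broadening predicts. By default, look for peptides and proteins in H₂O or in positive mode, and do not take their absence from a negative-mode D₂O spectrum as absence from the sample.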